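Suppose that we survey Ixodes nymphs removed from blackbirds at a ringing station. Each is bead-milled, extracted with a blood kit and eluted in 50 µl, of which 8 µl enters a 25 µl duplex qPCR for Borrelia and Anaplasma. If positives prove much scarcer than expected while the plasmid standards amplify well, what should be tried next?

Only the sample wells receive tick material. Such accompanying material can suppress a reaction that works well on clean standards, as plasma's small solutes suppress its digestion by a protease. Here it would make infected nymphs appear uninfected, and concentrating the extract could worsen matters.

Adult females from hosts, even flat ones, can yield extracts in which a target fails outright, with no warning Cq delay elsewhere. Laboratories' experience is uneven, and extending this to nymphs is a suspicion.

Test it on 40–50 negative extracts covering all feeding stages. Spike both targets, run 2, 5 and 10 µl alongside a spike-only control, and count failures per target. Then repeat every negative in duplicate at a failure-free volume, with 2 µl as the first candidate.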